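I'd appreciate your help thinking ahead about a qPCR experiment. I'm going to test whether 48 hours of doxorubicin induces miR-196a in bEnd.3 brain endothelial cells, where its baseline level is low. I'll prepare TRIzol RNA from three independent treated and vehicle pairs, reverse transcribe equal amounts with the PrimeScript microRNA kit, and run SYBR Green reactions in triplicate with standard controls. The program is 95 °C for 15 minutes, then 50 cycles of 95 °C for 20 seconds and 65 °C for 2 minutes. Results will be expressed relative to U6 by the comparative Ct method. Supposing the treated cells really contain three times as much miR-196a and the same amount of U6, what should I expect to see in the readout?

I'll start with the arithmetic. Three times as much template crosses the threshold about 1.6 cycles earlier if the product doubles each cycle, and unchanged U6 leaves that difference intact.

My first concern is that 50 cycles with SYBR Green could produce primer dimers that pass for a scarce microRNA. But Ct is set when the curve crosses the threshold, so later cycles cannot change it. To flatten the difference appreciably, spurious product would have to appear within a few cycles of the real signal. A stringent 65 °C step works against that, and the controls and a melt curve would expose it. I would worry mainly if the vehicle Ct were in the upper thirties, close to the blanks.

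I also wonder whether 65 °C is too warm for a short microRNA primer. That depends on its design, but two minutes allows ample opportunity for priming, and any delay affects both samples. Even at 80% efficiency, the gap would be about 1.9 cycles, reported as roughly 3.7-fold, which leaves the conclusion unchanged.

So I expect miR-196a to appear fairly late in both groups, but about 1.6 cycles earlier after doxorubicin, with U6 much earlier and essentially equal between them. That gives a ΔΔCt near −1.6 and a relative expression of about 3, with individual pairs scattering roughly between two- and fourfold. Any signal in the no-template wells should come much later and can be disregarded if the samples show a single, distinct melt peak.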